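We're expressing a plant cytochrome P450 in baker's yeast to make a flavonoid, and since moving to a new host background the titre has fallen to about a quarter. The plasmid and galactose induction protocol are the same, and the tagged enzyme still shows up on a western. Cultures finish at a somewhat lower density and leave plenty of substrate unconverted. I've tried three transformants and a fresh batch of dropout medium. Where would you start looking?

I'd start with what the new host supplies to the P450, namely reductase and haem, since a western detects inactive enzyme just as well as active. Compare the full genotypes first. Strains such as WAT11 carry a plant P450 reductase in the genome, which would have been left behind when you moved the plasmid. If so, coexpress Arabidopsis ATR1 or ATR2.

Otherwise, my best bet is a haem or respiratory defect, which would also explain the lower density. S288C derivatives, including BY4741, have a defective HAP1 allele that alters haem-responsive gene expression, and they readily form petites. Streak both hosts and your transformants on glycerol. If the new ones fail to grow, retransform a respiring isolate, since all three could have come from one petite stock. If the host is hap1, try supplying functional HAP1.

Next comes galactose use. Some backgrounds are gal2 or induce slowly, giving less biomass and less enzyme. Compare both hosts on one blot with a dilution series, and measure leftover galactose. If induction is weak, pregrow in 2% raffinose before adding 2% galactose, and restore GAL2 or use a constitutive promoter if needed.

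The quickest informative experiment is to induce both hosts side by side, with and without about 0.5 mM 5-aminolevulinic acid plus 0.1 mM ferrous sulfate, and measure product per OD at 6, 24 and 48 hours. Preferential rescue of the new host points to haem supply. Equal product per OD means the problem is growth, so check that the medium covers the new auxotrophies generously. Low activity despite equal protein and supplementation points to electron supply or substrate access. A microsome assay with NADPH helps separate those, because normal activity there implicates uptake or efflux.

If nothing restores the titre in a couple of rounds, it is usually faster to return to the old host and add the features you wanted from the new one.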